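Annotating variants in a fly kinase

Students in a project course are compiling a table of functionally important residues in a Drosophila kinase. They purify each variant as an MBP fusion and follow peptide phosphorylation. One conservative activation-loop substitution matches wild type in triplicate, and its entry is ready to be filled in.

Compare the variant with wild type under a second tag, and ideally untagged, before entering a verdict. A mutant can be active with MBP and almost inactive with GST although wild type tolerates both, and replicates or new readouts merely repeat that construct's behaviour. For each format, measure linear rates at equal molarity, subtract a matching kinase-dead background, and divide mutant by wild type. Enter "tolerated" only if activity persists throughout, and "construct-dependent" if formats disagree beyond batch variation. Such reversals are sparsely documented, so neither tag can be presumed correct.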